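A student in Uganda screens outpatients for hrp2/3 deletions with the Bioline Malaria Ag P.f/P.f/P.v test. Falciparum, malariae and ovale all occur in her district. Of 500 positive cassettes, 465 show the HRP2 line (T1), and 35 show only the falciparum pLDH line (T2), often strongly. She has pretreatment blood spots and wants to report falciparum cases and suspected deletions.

1. Malariae and ovale circulate in this district. Why does that affect the 35 results?

Both species can react at T2, probably through shared pLDH epitopes, and most such infections seem to give that line alone. Reading it as falciparum would hide them and exaggerate both of her totals. A dark band does not help, since malariae can produce one too.

2. How should she classify and follow up these patients?

She should record 465 falciparum cases and 35 cases of malaria with unresolved species, without calling the latter falciparum even temporarily. They need prompt treatment under national guidelines that covers possible falciparum. Their spots then go for PCR targeting all four species. Only those containing falciparum proceed to deletion testing, and patients with ovale return for assessment for relapse prevention.

3. How can she tell whether the problem applies at her site?

She should tabulate band patterns by PCR species and calculate T2 specificity for each non-falciparum species separately, because pooling can conceal a failure. This check matters because the evidence is limited, particularly for ovale, and laboratories have reached conflicting conclusions.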